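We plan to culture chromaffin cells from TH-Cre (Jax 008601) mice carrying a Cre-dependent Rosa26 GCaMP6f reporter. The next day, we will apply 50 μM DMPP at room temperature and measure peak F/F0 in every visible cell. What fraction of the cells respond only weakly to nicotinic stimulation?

A hasty count would call every small ratio a weak calcium response. This driver labels patchily, and barely fluorescent cells give seven- to eightfold smaller ratios with similar kinetics.

With resting indicator signal S, its fold rise r, and autofluorescence A, peak F/F0 = (rS + A)/(S + A). Expression cancels only when S dominates. Weak expression could therefore explain the gap, although a smaller calcium rise remains possible.

Before calling dim cells weak responders, check their indicator level with ionomycin and high calcium. Use Sox10-Cre for new cultures, since it gives complete labeling and consistently large responses.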